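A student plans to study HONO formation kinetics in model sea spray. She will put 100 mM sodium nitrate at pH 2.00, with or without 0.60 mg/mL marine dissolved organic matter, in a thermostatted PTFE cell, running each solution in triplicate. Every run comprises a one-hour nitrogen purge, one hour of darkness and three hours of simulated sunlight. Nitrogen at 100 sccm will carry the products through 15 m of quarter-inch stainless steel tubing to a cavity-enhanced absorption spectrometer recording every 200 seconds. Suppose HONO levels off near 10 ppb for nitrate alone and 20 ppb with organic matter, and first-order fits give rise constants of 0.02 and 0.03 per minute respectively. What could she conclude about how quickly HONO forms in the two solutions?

The fitted constants correspond to rise times of about 50 and 33 minutes. Nitrate is barely depleted, so photolysis should supply HONO at a nearly constant rate once the lamp is on. With a constant source, production sets the height of the plateau, while removal and transport set how quickly it is approached.

Here HONO must leave the liquid, flush the headspace and optical cavity, and pass through the tubing. The line holds roughly 250 mL, only two or three minutes of flow, but it exposes roughly 0.2 square metres of steel. At ppb levels, HONO adsorption on that surface could plausibly delay the response by tens of minutes, and the delay can vary with concentration. Triplicates would reproduce this lag. She should use short PFA tubing and measure the response to HONO steps and to nitrite added in the dark.

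She can conclude that organic matter roughly doubles net steady HONO release, provided fractional line losses are similar. She cannot interpret 0.02 and 0.03 per minute as HONO formation rate constants.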